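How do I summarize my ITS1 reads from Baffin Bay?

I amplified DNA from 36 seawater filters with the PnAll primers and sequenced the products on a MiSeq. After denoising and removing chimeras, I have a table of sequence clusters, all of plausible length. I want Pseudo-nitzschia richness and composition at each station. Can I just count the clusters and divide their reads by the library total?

Identify the clusters first, using references that include other polar diatoms. PnAll also amplifies Fragilariopsis oceanica, which is common in Arctic water, and its 190 bp product passes length filters. Including it adds a false species and lowers every true proportion.

Count only confirmed Pseudo-nitzschia species, merging variants of each, and divide each species' reads by their combined reads. Unidentified clusters may belong to other genera, so add them only to an upper richness estimate. Report them and F. oceanica separately as shares of all reads.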